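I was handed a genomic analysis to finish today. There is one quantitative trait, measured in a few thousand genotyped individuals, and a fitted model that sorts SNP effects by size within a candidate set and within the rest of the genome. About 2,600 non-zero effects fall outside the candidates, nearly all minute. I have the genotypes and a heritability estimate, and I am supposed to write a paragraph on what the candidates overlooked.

Tiny effects are hard to locate, and the larger class offers many substitutes in linkage disequilibrium. Even perfect candidates could leave hundreds or thousands of effects outside, so I can neither trust nor dismiss my 2,600 yet.

I need my own baseline. I'll simulate replicate traits on these genotypes at this heritability, keeping the classes, with only candidates causal. Then I'll shift growing shares outside, refit everything and report whichever versions resemble my table. If candidates alone reproduce it, my counts establish no omission, though they can't rule one out.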